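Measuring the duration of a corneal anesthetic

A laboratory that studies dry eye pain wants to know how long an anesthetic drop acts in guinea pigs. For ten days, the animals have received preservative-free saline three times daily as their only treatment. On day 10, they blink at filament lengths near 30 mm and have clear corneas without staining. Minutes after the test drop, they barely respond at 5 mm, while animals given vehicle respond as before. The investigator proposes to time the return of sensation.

A numb cornea on day 10 needs cautious interpretation when guinea pigs are receiving 0.2% benzalkonium chloride and scopolamine. That regimen itself suppresses touch responses at about this time, probably through acute injury, and produces hypersensitivity by about day 21 despite continued exposure. Pain experiments in that model therefore take their baseline at three weeks and maintain induction during treatment.

These animals, however, have received only preservative-free saline. There is no inducing injury to wait out, so the day 10 baseline is valid and the loss of sensation can be attributed to the anesthetic.

The investigator should proceed as proposed. At fixed intervals, such as every five minutes, a masked observer starts the filament at 60 mm and reduces it by 5 mm at a time, recording the longest length that elicits a blink on two of three touches. Vehicle animals are tested on the same schedule. Duration is the time from onset until each animal regains its own baseline, and a final fluorescein examination checks that repeated touching has not damaged the surface.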